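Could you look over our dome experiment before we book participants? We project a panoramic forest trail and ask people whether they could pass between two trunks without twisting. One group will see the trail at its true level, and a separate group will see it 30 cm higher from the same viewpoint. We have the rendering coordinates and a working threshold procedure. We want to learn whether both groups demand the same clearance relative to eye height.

Perceived eye level in a depicted scene can miss the vanishing point considerably and rise with the ground, so your second group may experience less than a 30 cm loss. After testing, have everyone set a line to eye level eight times in their own scene, without changing posture. Render it at the trunks' distance, and take its mean height above their bases as that person's subjective eye height. Divide their threshold by it. Because this account remains tentative, present group differences in both subjective and geometric ratios, with confidence intervals.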